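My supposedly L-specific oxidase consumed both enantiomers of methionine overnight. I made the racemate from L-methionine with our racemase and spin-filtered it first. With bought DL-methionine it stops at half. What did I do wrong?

Most likely some racemase got through the spin filter. As the oxidase removes L-methionine, any surviving racemase converts the remaining D into more L, so eventually everything is consumed. A trace is enough overnight. Your bought DL-methionine stopping at half is good evidence that the oxidase is as L-specific as it should be.

The other real possibility is that the racemization never got far, so your material was still mostly L. If you inferred that both enantiomers were consumed only because all the methionine disappeared, check the starting material by chiral HPLC, Marfey's reagent or a D-amino acid oxidase assay. If you have already measured it as 50:50, that explanation is out.

The quickest test is to add a little of your filtrate to bought DL-methionine and run the oxidase reaction, alongside an identical tube containing filtrate heated at 95 °C for ten minutes. Keep the filtrate's methionine to a small fraction of the total. If only the unheated tube goes well past half, you have racemase carryover. Also run the heated homemade material on its own. It should now stop at half, and if it still goes to completion, it was probably mostly L, or the racemase survived the heating.

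For the next batch, confirm that racemization is complete, giving it more time or enzyme if necessary, and PLP if your racemase uses it. Then heat it, spin out the precipitate and pass it through a fresh 3 or 10 kDa filter. A cutoff close to the subunit size or a damaged membrane can let enzyme through, so filtration alone is a poor way to stop a reaction. Whatever the cutoff, add fresh L-methionine to a sample of the filtrate and check that no more D forms overnight. Incubating the filtrate alone tells you nothing, because a racemate stays 50:50 with or without racemase. If the racemase is thermostable, precipitate it with acid instead, spin, neutralize and retest. Avoid PLP inhibitors such as hydroxylamine, which would also react with your keto acid product.

If you only need racemate as a substrate, use the bought material. If you want the keto acid in full yield from a racemate, keep the racemase in deliberately.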